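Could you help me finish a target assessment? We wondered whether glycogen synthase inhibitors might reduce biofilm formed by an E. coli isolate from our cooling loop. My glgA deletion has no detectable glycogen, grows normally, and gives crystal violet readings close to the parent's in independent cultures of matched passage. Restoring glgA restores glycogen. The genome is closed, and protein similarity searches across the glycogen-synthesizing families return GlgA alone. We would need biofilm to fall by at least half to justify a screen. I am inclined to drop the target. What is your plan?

A fall in an enzyme's product shows that the deleted copy supplies the bulk pool, which does not always make it the copy controlling a behavior. When a genome carries paralogs, a minor producer can govern biofilm, and one knockout can wrongly dismiss the family. Labs report mixed results on that pattern, so it needs checking in each strain.

Your search is that check. A closed genome, searched by protein similarity, yields one enzyme for this reaction. Your deletion therefore covers the whole target, and the ordinary reading applies. I would finish as follows.

1. File the search results with the deletion confirmation, so that readers can see that the only copy was removed.

2. Report glycogen and biofilm separately. The loss of glycogen and its return on complementation establish that you removed the intended activity.

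3. Average the technical wells within each independent culture and subtract the medium blank. Cultures are your replicates, and their passage histories are already matched.

4. Check in the existing readings that the parent lies well above the blank and below the reader's saturation point, so that a reduction would have been visible.

5. Divide mean mutant biofilm by mean parent biofilm, and calculate a 95% confidence interval for that ratio. If its lower limit exceeds 0.5, the data exclude the halving you need. If the interval is too wide, add independent cultures.

6. Once that criterion is met, drop the target. Write that loss of the sole glycogen synthase abolishes detectable glycogen without a useful reduction in biofilm, in this isolate under these culture conditions.

You have no paralog mutants or combined deletions to build, and you need no inhibitor experiment to assign the effect among isoforms. Put the screening budget toward your next candidate.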